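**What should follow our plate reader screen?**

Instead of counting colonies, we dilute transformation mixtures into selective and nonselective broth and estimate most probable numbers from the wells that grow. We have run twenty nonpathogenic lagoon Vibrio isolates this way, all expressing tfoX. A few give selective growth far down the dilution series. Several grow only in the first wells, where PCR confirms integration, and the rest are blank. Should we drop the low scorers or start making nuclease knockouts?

**Best answer:** First repeat the screen with tfoX and qstR expressed together. Whether you count wells or colonies, tfoX alone can make a usable host look poor. It bypasses chitin sensing, but uptake and integration genes also depend on QstR, whose control varies among isolates.

1. Insert qstR after tfoX in a single inducible operon. Genes from another Vibrio can serve. Keep both, since qstR by itself yields very little.

2. Give every isolate three treatments: empty vector, tfoX and tfoX-qstR. Include a high scorer as a control. Add equal donor amounts, such as 300 ng with isolate-specific 3 kb arms.

3. Divide the selective most probable number by the nonselective one, correcting for dilution, and compare independent cultures on a log scale. Record blank series as below detection, roughly one over the total viable cells placed under selection. Keep confirming integration by PCR.

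4. Watch the low but positive group most closely. Gains can reach a hundredfold or more and would suggest insufficient QstR. High scorers should change little, and blank isolates may well remain blank.

5. Where transformation stays weak, read a LuxR-responsive fluorescent reporter at high density. Dim cultures may be locked in their low-density state despite intact regulator genes. Deleting luxO can help these, but is not expected to help when quorum sensing works. Don't rely on spent medium as a substitute. The deletion affects many genes, so reassess growth and production.

6. For unresolved isolates, measure competence transcripts with and without inducer. Broadly failed induction favors changing hosts. Normal induction makes donor degradation by Dns worth examining.

7. Before planning multiplex work, measure how often an unselected edit accompanies the marker under your best condition.

Both remedies have a small evidence base, and neither has been compared with dns deletion. The plasmid goes first because it is a quick way to get an answer for your own isolates.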